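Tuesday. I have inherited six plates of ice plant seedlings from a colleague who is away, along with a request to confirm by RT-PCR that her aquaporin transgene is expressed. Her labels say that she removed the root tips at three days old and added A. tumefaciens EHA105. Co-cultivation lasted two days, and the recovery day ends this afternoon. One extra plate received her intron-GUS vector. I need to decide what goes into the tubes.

My instinct is to take roots, since that is where she cut. But the cut only improves the odds that a seedling transforms, and it doesn't predict the expressing organ. With EHA105, young ice plants express mainly in cotyledons, and their roots don't stain for GUS. A blank root sample could make me reject a good construct, while whole seedlings would probably weaken the band. I will snip off the cotyledons, blot them and freeze them straight away. The evidence is slim, so I'll stain her extra seedlings whole to check.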